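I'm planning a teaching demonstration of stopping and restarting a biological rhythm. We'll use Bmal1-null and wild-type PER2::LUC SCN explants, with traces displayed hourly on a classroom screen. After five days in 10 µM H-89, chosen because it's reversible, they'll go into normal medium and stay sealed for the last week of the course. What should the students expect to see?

Your finale relies on two kinds of oscillator answering the same release. One that exists only through communication between cells can stay stopped when one with self-sufficient cells starts again, however reversible the treatment.

So expect the wild types to resume immediately and most mutants to remain arrhythmic. The class could easily leave believing that you had destroyed the mutant rhythm.

After prolonged H-89, Bmal1-null slices usually restart only with a second washout. That is known from limited observation, and has no established explanation. Begin a week earlier, record for three to seven days after the first change, and then move all the inserts into another 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Leave at least a week for the students to watch for repeated, irregularly spaced peaks in the mutants.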